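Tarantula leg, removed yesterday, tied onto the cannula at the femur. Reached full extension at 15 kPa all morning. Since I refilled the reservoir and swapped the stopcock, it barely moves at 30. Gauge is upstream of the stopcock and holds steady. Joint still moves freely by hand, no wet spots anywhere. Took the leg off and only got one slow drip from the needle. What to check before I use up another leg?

Check the new stopcock first. One slow drip with the leg off points to a blocked line, and your gauge reads the pressure before the blockage. The leg may well be fine.

Point the needle into a beaker, set 15 kPa and work through these, venting before undoing fittings:

1. Try the other handle positions. On many stopcocks the handle marks the closed port, while on others the arms mark the open ones.
2. Remove the needle. Strong flow now means it's clogged with tissue or debris from the refill, so backflush or replace it.
3. If flow is still poor, remove the stopcock. Good flow from the tubing means the valve is blocked or faulty, so refit the old one or use a tubing clamp.
4. If that doesn't help, look for a kink, a closed clamp or a reservoir pickup sitting above the liquid. An inline filter can also lock with air after a refill.

Once it runs, flush out bubbles with filtered saline, retie the same leg and climb slowly from zero to 15 kPa. Keep the leg moist meanwhile, and only replace it if it fails with good flow and a clear, sealed cannula.

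When you can, tee the gauge in just before the needle, and count drips at 15 kPa before each leg as a quick blockage check.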